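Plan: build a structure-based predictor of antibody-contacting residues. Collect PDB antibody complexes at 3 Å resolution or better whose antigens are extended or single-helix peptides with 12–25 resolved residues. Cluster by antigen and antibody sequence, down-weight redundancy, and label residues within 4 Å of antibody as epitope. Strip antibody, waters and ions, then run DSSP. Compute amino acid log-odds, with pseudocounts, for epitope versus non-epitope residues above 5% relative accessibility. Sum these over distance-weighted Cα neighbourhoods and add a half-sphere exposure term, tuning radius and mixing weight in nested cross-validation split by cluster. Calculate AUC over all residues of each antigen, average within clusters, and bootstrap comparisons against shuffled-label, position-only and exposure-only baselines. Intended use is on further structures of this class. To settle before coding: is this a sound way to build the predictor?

Picture what remains once we strip away the antibody: a short strand or single helix with essentially no buried core. That geometry determines which of the usual worries apply.

The first is that we estimate log-odds from residues above 5% accessibility but calculate AUC over all residues. In a folded protein, buried residues would supply easy negatives and inflate performance. In these isolated peptides, almost every residue should clear the threshold, so the training and evaluation populations are nearly identical. The exposure-only baseline would reveal any remaining advantage.

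Next, contacts may concentrate in the middle of the resolved peptide, while both neighbourhood sums and half-sphere exposure vary near the ends. We could therefore appear to predict binding merely by locating the centre. The position-only baseline tests precisely that explanation. Half-sphere exposure may add little here, and spatial neighbours will mostly be sequence neighbours, but nested tuning can give an unhelpful term little weight.

We should also consider that the peptides retain their bound conformations, and that binding partly determines which residues are resolved. This would matter if we claimed to predict epitopes on free peptides or intact proteins. The stated use is further structures of the same class, however, so those inputs share the same selection. Running DSSP after removing the antibody prevents its footprint from leaking directly into accessibility.

Finally, repeated structures of popular epitopes could reward memorisation. Clustering on both partners, down-weighting redundancy and splitting by cluster address that, with log-odds fitted within training folds as nesting requires. Individual AUCs will be coarse, and undefined for any peptide whose residues all make contact, but that mainly reduces precision, which the bootstrap will reflect.

I am fairly confident that this is sound for its stated use, and we should code it as planned. The remaining risk is that the predictor barely beats the simple baselines, and the evaluation is built to show that.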